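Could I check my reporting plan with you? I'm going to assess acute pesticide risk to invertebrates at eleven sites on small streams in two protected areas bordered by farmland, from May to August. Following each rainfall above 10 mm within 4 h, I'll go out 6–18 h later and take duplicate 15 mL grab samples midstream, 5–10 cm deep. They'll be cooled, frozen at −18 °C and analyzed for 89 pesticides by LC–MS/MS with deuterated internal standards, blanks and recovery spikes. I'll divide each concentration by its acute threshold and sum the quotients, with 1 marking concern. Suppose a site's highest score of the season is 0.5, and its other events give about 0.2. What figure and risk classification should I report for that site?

I start with pesticide leaving the field. In a small stream, runoff from a short, heavy rain usually passes as a pulse lasting hours, often peaking as the water rises. By 6–18 h afterward, much of it has probably gone downstream, although the invertebrates have already been exposed. Drain flow can prolong the tail, but I cannot assume it preserves the peak. The score needs to be only twofold low to reach 1, and a severalfold to tenfold shortfall is plausible as a rough estimate. Even the 0.2 events could have crossed the line.

Next I follow what reaches the vial. Hydrophobic insecticides, especially pyrethroids, travel partly on particles that settle as flow subsides, and can stick to containers or filters. They can also matter at concentrations below routine LC–MS/MS quantification limits. One missed compound could supply the remaining 0.5, though that depends on local use and the analyte list.

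Cooling and freezing should keep degradation modest for most compounds, and the standards and spikes address analytical losses after their addition. None of them can recover a pulse that passed before sampling.

I would report 0.5 as the maximum measured sum of quotients in grabs taken 6–18 h after rain, explicitly a lower bound on the seasonal peak. I would classify the site as “exceedance not detected, acute risk not excluded,” and consider a true exceedance quite likely. No fixed correction factor is defensible. To classify it properly, I would add water-level-triggered automatic samplers or rising-stage bottles, and check quantification limits against the insecticide thresholds.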